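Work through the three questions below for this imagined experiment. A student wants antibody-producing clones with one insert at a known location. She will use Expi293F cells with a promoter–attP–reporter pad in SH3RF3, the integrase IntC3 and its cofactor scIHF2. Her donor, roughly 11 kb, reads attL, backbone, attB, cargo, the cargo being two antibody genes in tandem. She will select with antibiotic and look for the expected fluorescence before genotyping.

**1. Why is the customary screen for attB junctions inadequate?**

It misses the main product. In her system, targeted survivors of selection mostly hold the full plasmid, joined through attL: promoter–attP–backbone–attB–cargo–attL–reporter. The reason for this preference is unsettled.

**2. How should she find out which routes occurred?**

She should draw that map, the attB insertion and a backbone-free insertion, then test the selected pool. PCR from pad promoter to backbone detects attL entry. PCR from pad promoter to cargo start detects attB entry, but could also cross retained backbone, so products need sizing and sequencing. Parental cells provide the negative control, and an attB-only integrant provides the attB positive. Finding both junctions means typing all clones for both.

**3. Is a fluorescent, resistant colony from a positive pool ready to use?**

No, only around one in three is targeted. She should isolate several, sequence both ends of each insert, check the internal arrangement by PCR, and keep those that a Southern blot shows to have a single copy.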